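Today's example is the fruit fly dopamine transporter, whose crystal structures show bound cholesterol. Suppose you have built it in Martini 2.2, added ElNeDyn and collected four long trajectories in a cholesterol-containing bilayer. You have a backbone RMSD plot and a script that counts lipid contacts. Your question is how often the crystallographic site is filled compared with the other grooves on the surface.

The elastic network behind those trajectories connects backbone beads and nothing else. A tyrosine that belongs against the core can therefore roll out into the lipids and remodel your site. Your RMSD plot won't notice, and all four runs may make the same mistake.

So, before you count contacts, map the crystal structure to beads and list the bulky residues around each groove. Measure from the tip of each to a backbone bead in the core, then follow that distance through time. You are looking for a residue that leaves and stays out.

Is that departure real? If the residue also wanders atomistically, leave it alone. If experimental structures and atomistic runs keep it tucked in, put it back and add a harmonic restraint on that internal distance. Keep it on through production, because once you release it, the ring can escape again. Adjust its strength to recover the orientation, never to get an occupancy you like.

Finally, compare occupancies with and without it. Distant sites should barely move. The evidence concerns just one position in this family, so measure the effect yourself.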